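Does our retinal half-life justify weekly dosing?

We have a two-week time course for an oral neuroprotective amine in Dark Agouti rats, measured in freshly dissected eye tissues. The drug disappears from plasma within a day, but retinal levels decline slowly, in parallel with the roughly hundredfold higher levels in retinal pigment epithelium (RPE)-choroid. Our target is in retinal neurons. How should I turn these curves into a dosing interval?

Remeasure the retina before choosing an interval. Freshly peeled retina tends to carry pigment, so your slow decline may describe melanin-bound drug.

Measured/true concentration equals 1 + f(R − 1), with f the contaminating mass fraction and R the true RPE-choroid/retina ratio. About 1% carryover could supply essentially your whole retinal signal, and weekly dosing could then leave the neurons untreated for days.

1. Straight after euthanasia, withdraw aqueous and vitreous while the eye is in place.
2. Enucleate and fix for 90 minutes at room temperature in 2 mL of 10% neutral buffered formalin. Less time leaves the layers soft, and more makes them brittle.
3. Remove the anterior structures, quarter the cup and lift away the retina. Pick off pigment and reject heavily contaminated pieces.
4. Verify separation by histology, since melanin absorbance misses contamination below about 1%.

Fixation appears to cost pigmented eyes little drug, but support is limited. Check 100 × fixed/fresh concentration using pooled posterior layers from opposite eyes, remembering that this cannot rule out retinal loss or redistribution. Then model your interval from the new retinal curve.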